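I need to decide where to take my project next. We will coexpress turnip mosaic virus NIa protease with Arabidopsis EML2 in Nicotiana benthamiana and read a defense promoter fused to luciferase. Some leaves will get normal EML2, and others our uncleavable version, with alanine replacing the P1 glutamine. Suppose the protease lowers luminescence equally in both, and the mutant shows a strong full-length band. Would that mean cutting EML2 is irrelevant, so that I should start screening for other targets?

Check the mutant for cleavage fragments before you commit to a screen. EML2 with only that substitution is still cut in leaves, so equal luminescence could simply mean that both versions were cleaved. A strong full-length band would not exclude this.

Tag both versions at each end, since one piece may barely build up. Under your luciferase conditions, express each with active and inactive protease, then probe both tags. Mutant pieces of about wild-type size that appear only with active enzyme mean your control has failed. Retain it only if it gives none while wild type is well cut.

If it fails, first try changing both P2 and P1 to alanine. Use the long isoform in pBINplus, because that complete construct shows no detectable cutting by your protease, and the P2 change is only the likely reason. Repeat the blot, then the reporter assay.

If a verified resistant version abolishes the drop in luminescence, pursue EML2 cleavage. If the drop persists, move on to other mechanisms, including other targets.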